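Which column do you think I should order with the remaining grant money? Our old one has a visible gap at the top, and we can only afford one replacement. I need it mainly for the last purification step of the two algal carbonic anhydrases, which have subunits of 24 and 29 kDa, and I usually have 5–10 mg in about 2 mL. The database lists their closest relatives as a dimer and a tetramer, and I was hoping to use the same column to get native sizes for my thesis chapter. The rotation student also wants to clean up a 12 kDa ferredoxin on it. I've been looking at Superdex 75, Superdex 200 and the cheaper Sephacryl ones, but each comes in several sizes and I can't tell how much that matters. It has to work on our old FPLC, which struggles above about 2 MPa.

Order the HiLoad 16/600 Superdex 200 pg. If your enzymes resemble their relatives, they'll be roughly 50 to 120 kDa, comfortably within its range, whereas a tetramer would run near the void on Superdex 75. The ferredoxin will elute late but should separate well from larger contaminants.

Size does matter, because it sets how much you can load. This 120 mL column takes up to 5 mL, so your whole prep fits in one injection. Run it at 1 mL/min with about 150 mM NaCl in the buffer. Your FPLC will cope easily, but set the pressure alarm to the column's much lower limit, about 0.3 MPa across the bed, to avoid another gap.

For native sizes, run standards in the same buffer, volume and flow rate. Report the masses as apparent and the subunit counts as provisional, even if they match the database. Shape and dissociation affect elution, so a hexamer can pass for a tetramer. If you can borrow access, confirm them at a few concentrations by SEC-MALS, native MS or mass photometry, though the last would miss your monomers. Run SDS-PAGE with and without reductant too, since a cysteine the relatives lack can occasionally change the assembly.

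If the HiLoad is too expensive, the HiPrep 16/60 Sephacryl S-200 HR will handle the purification, with slower runs and broader peaks. The Superdex 200 Increase 10/300 is better if sizing becomes the priority, but needs four injections per prep and runs nearer your pressure ceiling.

Before binning the old column, try lowering its adapter onto the bed, if it's adjustable. That may be good enough for the ferredoxin.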